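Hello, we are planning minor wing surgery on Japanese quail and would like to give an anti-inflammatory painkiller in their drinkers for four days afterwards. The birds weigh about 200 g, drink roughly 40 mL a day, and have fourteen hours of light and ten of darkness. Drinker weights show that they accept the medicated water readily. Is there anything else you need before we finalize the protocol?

I need the drug's half-life in quail. Your birds drink mainly while the lights are on, so they could consume the whole daily dose and still have little drug left before dawn. Drinker weights would never reveal that.

First, calculate the overnight fraction remaining as 0.5^(10 ÷ half-life in hours). A two-hour half-life would leave about 3%, whereas twenty hours would leave about 70%. Do not borrow a value from another species, because clearance varies widely.

If the predicted level falls below the likely effective range, ask your veterinarian for a longer-acting drug or another route. Adding more to the water raises daytime exposure and the risk of injury. Arrange separate cover for surgery and early recovery.

Next, pilot the regimen in unoperated birds of both sexes. Take plasma just before lights-on and at lights-off, on the first and last days. Examine gut and kidney tissue, and see whether treatment alone shifts your pain measures.

Effective levels are poorly established in birds, so also assess your operated quail before their first morning drink.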